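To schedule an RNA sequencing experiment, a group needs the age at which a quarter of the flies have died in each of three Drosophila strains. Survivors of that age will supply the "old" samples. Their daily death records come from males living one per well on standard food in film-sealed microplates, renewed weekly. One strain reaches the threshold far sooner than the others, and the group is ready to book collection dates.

**1. Deaths in sealed wells include housing accidents as well as ageing. How could that affect the dates?**

Moisture from the food condenses into merging droplets, which appear to kill some strains more readily than others. The early strain could therefore be sequenced as "old" while biologically young.

**2. What can the existing records reveal?**

For each day since a plate change, divide deaths by the flies alive at the start of that day. A rate that repeatedly climbs through the week and drops on fresh plates points to housing. Water has not been proved responsible, so the group should also start noting droplets and wet or stuck bodies.

**3. How should they obtain better dates?**

Above all, they should repeat the measurement with all three strains transferred every 2–3 days. They should use 96-well plates with about 170 µL of food per well, cooled and surface-dry before sealing. Roomier wells are no remedy and may reduce late survival. Because frequent transfers may not restore full lifespan, they should run conventional vials alongside before fixing the collection ages.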